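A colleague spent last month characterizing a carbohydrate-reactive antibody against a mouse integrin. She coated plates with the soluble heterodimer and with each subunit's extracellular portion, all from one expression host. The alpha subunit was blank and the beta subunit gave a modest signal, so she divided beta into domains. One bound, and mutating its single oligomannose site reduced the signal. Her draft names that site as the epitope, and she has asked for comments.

Test the alpha domains too, alongside the heterodimer and existing fragments. Strong binding to a domain can hide behind a negative parent subunit, even from the same cells. Nobody knows how common this is, so only the plate will settle it.

The beta result is also preliminary, because isolated pieces can present sugars that the antibody does not otherwise need. In every reactive domain, mutate each N-linked site, including those bearing complex glycans. Carry the mutations that reduce binding into the heterodimer, one by one and in combination, and name an epitope only if binding falls there.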